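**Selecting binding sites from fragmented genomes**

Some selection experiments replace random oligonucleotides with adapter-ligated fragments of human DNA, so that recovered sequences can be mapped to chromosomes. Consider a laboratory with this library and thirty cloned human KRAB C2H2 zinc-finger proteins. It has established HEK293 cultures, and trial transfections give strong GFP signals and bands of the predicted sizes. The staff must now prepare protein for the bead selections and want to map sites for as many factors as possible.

Make the proteins in wheat germ extract, even though the DNA is human. Roughly half should yield motifs, about three times the share expected from HEK293 lysate and five times that from bacterial translation. These ratios are approximate, so check them with matched constructs in one batch.

Express N-terminal eGFP fusions from an SP6 vector, allowing 5 µL of coupled reaction per selection per cycle, and capture them on anti-GFP beads. Judge each by reproducible motif enrichment, because failed preparations commonly glow and blot normally. Keep the cultures for rescuing failures.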